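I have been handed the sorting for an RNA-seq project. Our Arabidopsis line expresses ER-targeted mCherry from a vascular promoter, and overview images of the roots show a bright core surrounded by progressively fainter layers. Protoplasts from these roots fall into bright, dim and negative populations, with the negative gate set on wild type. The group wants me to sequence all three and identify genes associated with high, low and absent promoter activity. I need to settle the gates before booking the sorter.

My gene lists depend on whether the dim cells express anything. This construct may also yield free mCherry that crosses plasmodesmata before digestion, and the sorter would count those recipients as weak expressers.

I will first image intact roots in thin sections through the dim cells' nuclei, exposing for those cells. An ER network around a dark nucleus supports expression. Nuclear and cytoplasmic signal fading away from the ER-labeled core suggests movement, without excluding weak expression. No established intensity cutoff separates them, so if I see that pattern, I will sort an ER-targeted YFP line with the same promoter instead.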